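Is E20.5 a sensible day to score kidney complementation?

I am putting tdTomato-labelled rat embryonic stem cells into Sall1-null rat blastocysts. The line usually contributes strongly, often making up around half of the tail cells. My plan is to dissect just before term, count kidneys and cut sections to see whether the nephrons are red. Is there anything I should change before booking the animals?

Your donor cells and your blastocysts are both rat, so E20.5 is fine. Timing becomes a trap with rat cells in mouse hosts, where the contribution needed for kidneys, about 30–40% of tail cells, appears incompatible with life beyond E14.5. Those experiments call for E13.5 dissection followed by organ culture. Same-species chimeras have no such deadline, even with contribution as strong as yours. Dissect near term as planned, confirm host genotype in unlabelled cells, and report the fraction of live null chimeras with kidneys. Read nephron origin and maturity directly from your sections.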